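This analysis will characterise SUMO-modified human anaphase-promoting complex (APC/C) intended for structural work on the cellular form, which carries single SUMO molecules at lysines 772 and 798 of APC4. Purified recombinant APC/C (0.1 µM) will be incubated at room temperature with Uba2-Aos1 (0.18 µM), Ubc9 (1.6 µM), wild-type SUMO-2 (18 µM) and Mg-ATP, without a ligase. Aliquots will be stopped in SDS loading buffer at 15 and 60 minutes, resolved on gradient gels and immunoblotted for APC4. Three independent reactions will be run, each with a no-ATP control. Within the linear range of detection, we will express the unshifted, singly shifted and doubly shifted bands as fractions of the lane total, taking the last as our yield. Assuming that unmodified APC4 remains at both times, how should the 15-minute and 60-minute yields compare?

Your doubly shifted band could include a two-SUMO chain on one lysine, since SUMO-2 can be conjugated through its own lysine 11. For chains to dominate, though, that lysine would have to compete well with the remaining APC4 site. Attached SUMO amounts to roughly 0.1–0.2 µM against 18 µM free SUMO, so most chain formation should occur in the free pool. Preformed dimers could then be transferred, but they would need to become a large share of that pool. Ligase-free chain formation is generally slow compared with modification of good acceptor sites, so I would expect a minor contribution. The K772R and K798R single mutants would confirm this for your structural sample.

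The reaction could also plateau early or run out of material. Filling both sites uses only 0.2 µM SUMO, about 1% of the supply, and the usual millimolar ATP is ample. The enzymes should remain active for an hour at room temperature, there is no protease to reverse conjugation, and the remaining unmodified APC4 indicates that substrate is still available.

You should therefore see a higher yield at 60 minutes, mostly representing modification at both lysines. The increase need not be fourfold: two successive additions could give up to roughly sixteenfold at very low conversion, and much less near completion.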